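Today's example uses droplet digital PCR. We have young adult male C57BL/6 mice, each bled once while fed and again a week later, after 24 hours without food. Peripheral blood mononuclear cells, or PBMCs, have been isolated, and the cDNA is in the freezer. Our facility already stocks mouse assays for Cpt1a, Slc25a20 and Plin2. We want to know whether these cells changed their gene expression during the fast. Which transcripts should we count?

You should count Srebf1, Insig1 and Scd1, even though that means ordering new assays. As insulin falls, the SREBP-1 lipid synthesis pathway is repressed, so all three should decrease.

The stocked assays are tempting because those PPARα targets rise in fasting human PBMCs. In mouse PBMCs at 24 hours, however, Cpt1a and Slc25a20 show no clear rise, and Plin2 goes down. You could count every droplet perfectly and still call a good fast a failure.

So divide each target's concentration by the geometric mean of stable reference transcripts. Then divide each animal's fasted value by its fed value, and look for ratios below one across the group. You need a properly fed baseline, such as two hours after lights-on, with enough positive droplets to reveal a decline. Confirm the fast separately through weight loss, lower glucose and insulin, and β-hydroxybutyrate near 1 mM.

I should add that the evidence is limited and other laboratories' results are mixed. Try a few sample pairs before you commit the rest of your cDNA.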